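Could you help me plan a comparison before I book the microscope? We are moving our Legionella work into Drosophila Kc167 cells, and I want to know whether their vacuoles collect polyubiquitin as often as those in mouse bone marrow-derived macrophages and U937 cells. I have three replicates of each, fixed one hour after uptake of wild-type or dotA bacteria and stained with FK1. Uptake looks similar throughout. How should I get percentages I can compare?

Most people count bright rings in intact cells. The weakness is that FK1 also binds cytosolic polyubiquitin, so a host with bright cytosol can score falsely low. Your replicates and matched uptake cannot exclude that, and a secondary-only control will miss it.

Still, begin with the slides you have. Intact macrophages and U937 cells usually give about 55–80% positive wild-type vacuoles. Labs disagree about masking in U937, and it is unconfirmed in Kc167, so test it yourself.

1. Compare wild type with dotA in each host. If they are clearly distinguishable, score intact cells as in step 5. Isolation is then optional.

2. Examine the cytosol at identical, unsaturated settings. Subtract the adjacent cytosol mean from the rim mean and divide by the cytosol standard deviation. Would the excess brightness of a macrophage rim show against the fly cytosol?

3. If bright cytosol obscures the positive control, prepare fresh samples of all three hosts. Break them gently in cold, isotonic, detergent-free buffer containing protease inhibitors and N-ethylmaleimide to block deubiquitinases. Follow breakage under the microscope.

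4. Remove nuclei and unbroken cells with a slow spin. Centrifuge the postnuclear supernatant onto coated coverslips, then fix and stain.

5. Find vacuoles without consulting FK1, using a membrane marker to exclude bare bacteria. Score at least 100 per replicate, with the threshold set from dotA.

6. If you isolated, confirm that low-background macrophages score similarly both ways and that dotA remains negative.

7. Compare preparations. A gap that closes suggests masking. If it persists, examine membrane damage, timing, ubiquitination, and selective loss of fragile vacuoles.

The contrast measure, buffer, and handling checks are general practice rather than a validated protocol. While a positive control remains obscured, write that recruitment could not be reliably assessed in intact cells. Seeing masking neither supplies a correction factor nor proves that the hosts are equal.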